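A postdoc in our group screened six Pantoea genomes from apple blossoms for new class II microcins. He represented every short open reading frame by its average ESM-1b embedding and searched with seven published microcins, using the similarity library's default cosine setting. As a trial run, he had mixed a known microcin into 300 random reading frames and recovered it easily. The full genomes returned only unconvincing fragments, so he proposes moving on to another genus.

Ranking by cosine is the usual way to search embeddings, but across a whole genome it can bury a real microcin for all seven queries at once. One untested explanation is that it discards vector length, letting unrelated open reading frames (ORFs) that point in a similar direction crowd ahead. His small trial had too few competitors to expose this. He should repeat the screen before giving up on Pantoea.

1. Take all ORFs of 30–150 residues from six frames, since gene callers can overlook microcins.
2. Embed these and the full-length queries with ESM-1b, average over residues, and leave the vectors unscaled.
3. Change the metric, which is the essential repair. For query q and ORF x, calculate Manhattan distance, d = Σ|qᵢ − xᵢ|, and sort ascending. Euclidean distance does about as well, provided the library does not normalize to unit length, which would reproduce the cosine order exactly.
4. Replace the trial run with a whole-genome control. Known microcins should find one another within the top five, with self-matches removed. The evidence for this metric is narrow and other labs report mixed outcomes, so this check matters. Standardization or another metric is acceptable only if it does at least as well.
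5. Plot each query's 50 smallest distances. Favor ORFs that come first or second for several queries and stand apart from the rest.
6. Look for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and roughly 12–26% glycine. Check the neighborhood for a peptidase-containing ABC exporter and a membrane fusion protein. Many hits may be false, and the survivors still need bench testing.

He should also search for the conserved exporter independently, because finding one suggests an overlooked microcin. He can write "not detected" only once this exact pipeline has passed its control.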